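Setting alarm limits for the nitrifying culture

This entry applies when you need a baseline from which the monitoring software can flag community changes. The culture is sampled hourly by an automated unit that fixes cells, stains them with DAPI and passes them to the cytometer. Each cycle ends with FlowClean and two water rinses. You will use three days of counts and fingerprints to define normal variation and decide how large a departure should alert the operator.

1. Before collecting the baseline, mix one part FlowClean with 99 parts ultrapure water. Neat or 10% cleaner can build distorted fingerprints into your limits, and neat cleans little better than water.
2. Wash the entire sample path every cycle, keeping both rinses to flush out cleaner.
3. Confirm that patterns match manually stained aliquots, since this recipe has limited validation.
4. Allow for roughly 1–4% of each sample reaching the next. Alarms that assume only 0.1% may treat leftover cells as a real population.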